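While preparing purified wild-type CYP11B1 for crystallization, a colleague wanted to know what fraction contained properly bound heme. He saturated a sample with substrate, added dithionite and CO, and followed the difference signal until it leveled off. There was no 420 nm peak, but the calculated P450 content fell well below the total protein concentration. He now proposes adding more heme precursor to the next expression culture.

The heme may already be there. Substrate-saturated CYP11B1 is only partly reduced by dithionite, so the signal can level off while intact enzyme remains uncounted. Before changing the culture, he should swap the substrate for 5 mM Cymal-5, which permits complete conversion, and repeat the measurement. Once the absolute spectrum shows a 448 nm peak without 392 or 420 nm bands, he can apply 91 mM⁻¹ cm⁻¹ to ΔA450 − ΔA490. Alternatively, he can apply 96 mM⁻¹ cm⁻¹ to A393 of unreduced, substrate-saturated protein, though that may include inactive heme.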